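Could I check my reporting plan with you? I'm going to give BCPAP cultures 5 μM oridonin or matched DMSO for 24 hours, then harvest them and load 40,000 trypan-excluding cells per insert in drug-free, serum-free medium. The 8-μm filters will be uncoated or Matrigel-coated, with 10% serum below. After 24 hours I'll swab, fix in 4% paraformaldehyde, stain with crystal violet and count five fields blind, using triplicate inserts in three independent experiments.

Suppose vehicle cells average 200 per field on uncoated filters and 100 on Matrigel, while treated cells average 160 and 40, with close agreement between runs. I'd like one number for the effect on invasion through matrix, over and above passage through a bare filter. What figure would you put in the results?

The uncoated filter measures the ability to survive, attach and squeeze through a pore, while the coated filter adds a matrix barrier. Vehicle cells give a Matrigel-to-uncoated ratio of 100/200, or 0.50, and treated cells give 40/160, or 0.25. The question is whether anything besides invasion could halve that ratio.

Oridonin reacts with protein thiols, so its effects can outlast washout, and trypan exclusion does not identify cells that will die or stop dividing later. Harvesting and serum withdrawal could add to that stress. However, both filter types receive the same suspension, so a shared loss cancels in the ratio. Toxicity would have to remove an additional half of the treated cells specifically on Matrigel. That is unlikely when bare-filter counts fall by only 20%, and matrix attachment generally supports survival. Later crossing through Matrigel could increase exposure to delayed death, but probably not by that much.

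The remaining materials could matter if they changed recovery unevenly. DMSO is matched, and any stripping of integrins at harvest or stimulation by growth factors in Matrigel is applied to both groups. Matrigel can retain crystal violet and shelter cells from the swab, but counting recognisable cells on the underside limits this error. Paraformaldehyde fixes both groups alike. Nothing described suggests a twofold bias confined to treated cells on coated filters.

The figure to report is a relative invasion index of 0.50, meaning a 50% reduction in invasion after normalisation to migration. Calculate it within each experiment and give the mean and uncertainty across the three. Suitable wording is: "Oridonin pretreatment reduced the Matrigel-to-uncoated ratio from 50% to 25% (relative invasion index, 0.50)." The raw reductions, 60% on Matrigel and 20% on uncoated filters, belong alongside it.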